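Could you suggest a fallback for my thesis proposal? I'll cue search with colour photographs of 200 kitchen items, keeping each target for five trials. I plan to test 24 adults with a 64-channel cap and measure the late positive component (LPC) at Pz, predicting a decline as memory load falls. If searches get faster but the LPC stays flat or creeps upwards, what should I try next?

Before recruiting more people, notice that your electrode and your predicted direction both assume which wave will be there. When a scoring rule moves to new stimuli, it can end up sampling the edge of a different component, giving a weak effect or one that seems to run backwards.

The declining LPC belongs to work with simple shapes. Photographs like yours can produce a frontocentral negativity at the same latency, which gets smaller with repetition. Pz may barely register it, and whatever does reach Pz will push voltage up. You might then write that load stays constant or grows. This pattern rests on little evidence so far, and nobody knows its cause, but it would account for either disappointment.

I would make the check your primary analysis. With an averaged-mastoid reference and all repetitions together, draw Fz, Cz and Pz separately and map 475–700 ms. If you find a sustained frontocentral negativity, describe it as a negative slow wave and take its signed mean at Cz for each repetition. Don't pick positive peaks or rectify the area. Higher voltage on later trials then means less of the component. Keep it apart from the two earlier negativities by scoring the N2 at Cz over 200–250 ms, and the N400 over 350–450 ms at sites chosen from the collapsed map.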